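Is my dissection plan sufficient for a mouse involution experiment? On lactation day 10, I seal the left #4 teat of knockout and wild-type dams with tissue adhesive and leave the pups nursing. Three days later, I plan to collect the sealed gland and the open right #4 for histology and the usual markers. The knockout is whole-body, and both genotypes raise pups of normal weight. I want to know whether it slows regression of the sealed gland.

Yes, those two glands are sufficient. Sampling only #4 causes trouble when it is used to exclude involution throughout a dam, typically to explain underweight pups. Thoracic #3 can regress despite normal markers in #4, so that question needs both positions. You are inducing involution in one chosen gland and asking about that same gland. Even with a whole-body knockout, #3 would not tell you how the sealed #4 responded.

You can proceed in the standard way.

1. Equalize litter sizes and check daily that the seal holds and the opposite teat is suckled. A leak could resemble delayed involution, and an abandoned open gland would be a poor control.
2. Harvest at the same interval after sealing in every animal. Photograph both #4 glands in place, then remove and weigh them individually.
3. Divide each gland between fixation and snap-freezing, since the sides received different treatments. Use the same region for each purpose every time, and leave the lymph node out of the frozen portion.
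4. Score alveolar abundance, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein without knowing the genotype. Average the fields to obtain one value per gland.
5. Confirm that sealing worked in the wild types. Relative to the open side, expect increased pSTAT3 and cell death and decreased pSTAT5. Trapped milk can keep alveoli distended and casein staining strong, so structural loss may need a later time point.
6. Calculate sealed minus open for each dam, and compare those differences between genotypes. Your sample size is the number of dams. Show the open-gland values too, so that readers can see any baseline difference.

A smaller response to sealing in the knockouts would support a delayed or weakened onset of involution. Describe it as the response of the #4 gland to milk stasis, which is what you set out to measure.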